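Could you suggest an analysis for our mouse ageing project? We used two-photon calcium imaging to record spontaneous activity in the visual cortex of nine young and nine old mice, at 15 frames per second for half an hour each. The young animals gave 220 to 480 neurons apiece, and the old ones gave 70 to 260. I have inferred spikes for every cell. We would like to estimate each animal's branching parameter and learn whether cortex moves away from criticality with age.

Data like yours come from watching the same few cortical cells throughout, while each frame pools their spikes over 67 ms. That combination can make multistep regression underestimate the branching parameter, m, despite its usual tolerance of subsampling. The shortfall grows as cells become fewer, so your old mice could look less critical simply because they yielded fewer neurons.

Start by measuring this dependence. For each mouse, draw many random subsets at several sizes. Sum each subset's spikes into A(t), regress A(t+k) on A(t), and fit the slopes to r_k = b·m^k over a common lag range covering several decay times. Plot m against subset size.

With ages hidden, pick one count where the curves level off. Expect to need 125 or more, although that guide comes from a single model. Exclude mice below your count, report exclusions by age, and average repeated draws to give each remaining mouse one value, a probable lower bound.

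Matching is a reasoned but untested precaution, so check that any age effect survives other counts, including one that readmits the excluded mice.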